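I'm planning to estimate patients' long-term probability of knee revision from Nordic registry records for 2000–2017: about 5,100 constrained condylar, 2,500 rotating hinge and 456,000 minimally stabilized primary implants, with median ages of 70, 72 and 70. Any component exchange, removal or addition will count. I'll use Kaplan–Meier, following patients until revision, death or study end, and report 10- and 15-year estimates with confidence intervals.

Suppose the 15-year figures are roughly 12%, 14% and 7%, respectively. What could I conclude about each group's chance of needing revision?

Kaplan–Meier treats patients who die as though they remained liable to later revision. Its complement therefore estimates revision in a hypothetical population where nobody dies, which exceeds the chance that an actual patient undergoes revision.

This would matter little if deaths were rare, but from age 70–72, roughly 40–55% of patients may die within 15 years. Early revisions are barely affected, while late ones are heavily overweighted. If revisions are spread over follow-up with an early excess, the true probabilities could be roughly 15–30% lower than reported. Hinge recipients are older and probably frailer, so their figure may be inflated most. That could erase the two-point gap from constrained condylar implants, but is unlikely to erase the gap from minimally stabilized ones.

The figures of 12%, 14% and 7% thus overstate patients' chances of revision. As rough illustrations, the actual probabilities might be 9–10%, 10–11% and 5–6%. They should be calculated as Aalen–Johansen cumulative incidences, with death as a competing event and mortality reported alongside. Both constrained groups will probably still show more revision, although differences in surgical indication prevent attributing that excess to the implants alone.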